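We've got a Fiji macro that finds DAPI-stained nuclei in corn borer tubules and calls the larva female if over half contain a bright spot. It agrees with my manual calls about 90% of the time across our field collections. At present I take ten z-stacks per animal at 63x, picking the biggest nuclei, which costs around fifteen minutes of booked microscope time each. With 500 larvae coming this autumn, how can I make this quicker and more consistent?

Try a 20x or 40x dry objective and capture many nuclei in two or three fields. Tubule nuclei are large, and the W body should be resolvable without 63x. Use widefield if available, with five to seven planes about 2 µm apart, extending the range if that misses part of the nuclei. Mount several larvae in separate wells per slide and use saved stage positions, aiming for three minutes each.

Before changing the macro, review the disagreements. False females usually suggest debris or ordinary chromatin clumps, so require a minimum spot size and brightness relative to that nucleus. False males suggest missed focal planes, fragmented bodies or too strict a cutoff. If errors cluster by collection, check preservation, larval stage and population differences.

Keep staining and exposure fixed, avoid saturation, and let the macro take intact nuclei across a range of sizes, aiming for 20 to 30. Plot the fraction positive per larva and put your cutoffs around the gap between the groups. Send intermediate animals, and those with too few nuclei, for manual review at 63x.

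Test this on about 40 larvae sexed by gonads, covering your instars and separate from those used for tuning, since your manual calls may also contain errors. In some moths the body is tiny or absent in the biggest nuclei of late larvae, which would fool both you and the macro. That may not apply to corn borers, so check whether detection falls with nuclear size or instar in known females. If it does, use younger larvae or sex the late ones by gonads. If you don't need archived images, time scoring by eye too, as it may be quickest.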